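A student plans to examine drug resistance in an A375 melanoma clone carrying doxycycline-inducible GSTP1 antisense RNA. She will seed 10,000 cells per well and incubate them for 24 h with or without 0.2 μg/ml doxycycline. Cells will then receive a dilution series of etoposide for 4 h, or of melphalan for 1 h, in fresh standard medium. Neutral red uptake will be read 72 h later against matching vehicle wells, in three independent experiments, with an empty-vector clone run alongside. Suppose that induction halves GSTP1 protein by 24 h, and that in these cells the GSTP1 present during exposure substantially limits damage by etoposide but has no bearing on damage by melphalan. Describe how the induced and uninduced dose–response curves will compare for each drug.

For etoposide, the induced curve will lie to the left of the uninduced curve, giving lower neutral red uptake at intermediate doses and a lower IC50. For melphalan, the curves should overlap within experimental error.

Induced cells meet etoposide with half their usual GSTP1, so each dose causes more damage. Although doxycycline is absent during treatment, there is little time for the protein to recover. Antisense transcription must subside, the existing antisense RNA must decay, and new protein must accumulate. GSTP1 is fairly stable, so rebuilding its pool should take roughly a day or more, compared with a 4 h exposure. Recovery over the following 72 h cannot restore protection that was missing when the damage occurred. The shift need not be exactly twofold, because resistance need not be proportional to protein level.

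Melphalan damage is independent of GSTP1 here, so the knockdown leaves its IC50 unchanged. The empty-vector clone should show no doxycycline-dependent shift with either drug, supporting the attribution of etoposide sensitization to the antisense RNA.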